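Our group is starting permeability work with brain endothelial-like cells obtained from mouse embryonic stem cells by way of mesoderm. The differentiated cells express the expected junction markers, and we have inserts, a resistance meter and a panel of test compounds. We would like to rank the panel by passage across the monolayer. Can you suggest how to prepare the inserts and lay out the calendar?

The usual approach copies human iPSC protocols and assays at 48 hours, when these mouse monolayers still leak enough to hide differences between compounds. Allow a week instead. Seed onto 80 µg/mL collagen IV plus 20 µg/mL fibronectin, since laminin-511 supports only about half the resistance. Give fresh medium with retinoic acid every day. Do not discard cultures reading around 140 Ω·cm² on day 3, as they should approach 350–400 by day 7. Test your panel when resistance flattens, between days 5 and 10. Support comes from a single laboratory, so confirm the curve locally.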